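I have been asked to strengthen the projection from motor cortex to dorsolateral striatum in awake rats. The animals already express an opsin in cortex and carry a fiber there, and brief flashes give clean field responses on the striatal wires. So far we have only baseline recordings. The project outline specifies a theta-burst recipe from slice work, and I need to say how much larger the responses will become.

I cannot promise any increase. Labs get mixed results with slice recipes in awake animals. In the mouse orbitofrontal–dorsomedial striatal pathway, on limited evidence, theta-burst and 5 Hz do essentially nothing, while minutes of 60 Hz strongly depress responses. Rats may differ, so I will check several protocols against time-matched animals receiving only test flashes, recording 30 minutes before and after. I will express amplitudes as percentages of baseline, average within each rat, and subtract the controls' change. That difference, with its confidence interval, will be my answer.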